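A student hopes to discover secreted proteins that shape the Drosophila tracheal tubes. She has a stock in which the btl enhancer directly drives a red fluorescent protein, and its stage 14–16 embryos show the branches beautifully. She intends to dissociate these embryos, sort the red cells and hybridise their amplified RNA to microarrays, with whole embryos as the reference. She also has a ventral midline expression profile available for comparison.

**Question 1. Will removing the midline genes leave her with a tracheal list?**

It will not. A direct btl reporter can also mark amnioserosa, lateral ectoderm and endoderm. Her eye passes over these because they do not look like branches, but a sorter accepts any cell that is red enough. Their transcripts remain after the midline genes are gone. For specificity she should try another enhancer, or require two labels that coincide only in trachea, and validate either choice. Switching to btl-GAL4 is no assured cure, since its suitability needs checking too.

**Question 2. How should she judge a label before paying for arrays?**

The evidence against btl is narrow, so she should examine her exact construct. She should image entire embryos at stages 14, 15 and 16 with the gain turned up, recording every red tissue. Next she should sort at several stringencies and measure sorted-to-whole-embryo qPCR ratios for trachealess, single-minded, markers of the other red tissues, and a marker of unlabelled mesoderm.

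A target-exclusive marker is enriched by roughly p/f, where p is the tracheal share of sorted RNA and f is its share of embryo RNA. If f were 0.1, a pure sort would give tenfold, whereas with btl she should expect nearer twofold for trachealess. That ratio is not a purity reading, since expression elsewhere, and compression on arrays, reduce it. Persistent mesodermal signal suggests carryover, which stricter gating may lessen. Other red tissues rising as much as trachea suggest changing the label.

**Question 3. What should she do with the finished profile?**

She should group genes into log2 signal intervals of about 0.5 and count those annotated by in situ as tracheal, ubiquitous, elsewhere or unexpressed, remembering that the last may be staining failures. If enrichment remains modest, she should call the cells reporter-positive, use the list to prioritise secreted proteins, and locate each by staining.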